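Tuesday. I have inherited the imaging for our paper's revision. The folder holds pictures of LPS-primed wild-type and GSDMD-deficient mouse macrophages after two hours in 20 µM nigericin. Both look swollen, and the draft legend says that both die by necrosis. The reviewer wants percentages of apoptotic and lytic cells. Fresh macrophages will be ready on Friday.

A quick tally could call the knockouts necrotic when their apoptotic caspases are active. Nigericin itself can swell them, probably by upsetting osmotic balance, so I need Friday's cells filmed with 5 mM ATP.

Would simply adding a caspase-3/7 reporter do? No, because pyroptotic cells turn positive as well. I need to see whether it comes on before the membrane fails.

I'll prime for three hours with 100 ng/mL LPS, adding reporter and 0.1 µg/mL propidium iodide two hours before ATP. After a baseline, I'll take frames from the moment of addition, every few minutes, continuing beyond two hours. Each cell's lag is dye onset minus reporter onset, with wild-type lags defining simultaneity.

Shrinking and fragmenting with a clear reporter lead will count as apoptosis, even with later rupture. Swelling with coincident signals is primary lysis, and mismatches stay ambiguous. An NLRP3-inhibited ATP well will help me discount passing blebs.

Not every lab sees this difference, so I'll run nigericin alongside and blot for cleaved caspase-3 and caspase-8 before rewriting the legend.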